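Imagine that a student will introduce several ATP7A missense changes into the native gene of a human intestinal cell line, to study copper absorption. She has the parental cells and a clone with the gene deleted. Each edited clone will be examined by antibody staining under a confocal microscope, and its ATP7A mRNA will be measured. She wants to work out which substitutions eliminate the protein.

Blot every unstained clone beside parental and deleted cells, with equal loading. The need follows from how the readings arise.

Staining requires protein to be both present and visible, so darkness cannot say which condition failed. Patient fibroblasts can be dark despite normal ATP7A bands, which warrants checking intestinal cells too. Total mRNA can include exon-skipped messages yielding no detectable protein, so a normal amount decides nothing either.

The blot measures extracted protein against normal and zero references. She should count a substitution as eliminating detectable protein only when its lane resembles the deletion's.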